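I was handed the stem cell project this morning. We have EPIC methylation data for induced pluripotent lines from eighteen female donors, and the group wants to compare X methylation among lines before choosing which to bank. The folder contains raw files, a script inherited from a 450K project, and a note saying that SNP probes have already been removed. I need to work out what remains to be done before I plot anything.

Published lists of polymorphic probes cover the sex chromosomes unevenly, so that note tells me little about X. If the script uses Chen 2013, its polymorphic list removed nothing from X or Y, even though its cross-reactive list reaches both. My lines come from different people, so I could mistake inherited variants for changes acquired in culture.

I'll merge each exclusion file with the EPIC manifest, drop duplicate IDs and count by chromosome. An empty X row will mean that the chromosome is still unfiltered for variants, however large the total. An empty Y row alone wouldn't worry me.

A 450K file also misses probes added for EPIC, so I need a current EPIC annotation anyway. I'll confirm that it has X entries, then flag variants above 1% frequency at the extension site or within the last five bases. The familiar 150–180 X probes is a 450K figure, so I must get my own count. I'll log that alongside the database version and cutoff before comparing lines.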